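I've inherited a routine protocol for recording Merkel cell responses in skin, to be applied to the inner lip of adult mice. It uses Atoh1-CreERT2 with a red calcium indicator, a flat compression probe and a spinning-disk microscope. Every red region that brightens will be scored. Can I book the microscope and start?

The tissue is changing while the rule for recognizing cells stays put. Such rules were tested against only some possible impostors. Genes used to detect bacterial bile acid conversion overcall it in shortened bowels, probably because bacteria without the pathway have related genes.

Here the impostors would be other lip epithelial cells, and I'd report their activity as Merkel activity.

In palate and gingiva, Atoh1-CreERT2 can label mostly non-Merkel cells, which respond to compression too. With another site and reporter, that's only a suspicion, but I won't start yet. I'll stain lip whole mounts for keratin 8 and measure the fraction of red label that overlaps it. Unless nearly all does, I'll move to VGLUT3-Cre and repeat the check. Either way, I'll score individual cell bodies.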